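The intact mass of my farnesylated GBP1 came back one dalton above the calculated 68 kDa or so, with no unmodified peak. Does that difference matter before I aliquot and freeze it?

No, that difference doesn't matter, so go ahead and freeze it. One dalton in 68 kDa is about 15 ppm, which is within normal error for a deconvoluted intact mass. A farnesyl group adds about 204 Da, so a match to the modified mass with no unmodified peak is the result you want.

I would freeze it as follows:

1. Keep it in your gel filtration buffer if it behaves well there. A typical choice is 50 mM Tris or HEPES at pH 7.5 to 8, 150 mM NaCl, 5 mM MgCl2 and 1 to 2 mM DTT. You can add 5 to 10% glycerol, but leave it out of aliquots intended for cryo-EM, where it reduces contrast.

2. Spin at about 20,000 g for 10 minutes at 4 °C, then measure the concentration of the supernatant. A few mg/mL is convenient, and 1 mg/mL is about 15 µM.

3. Dispense single-use aliquots of 10 to 20 µL into low-binding tubes, snap-freeze in liquid nitrogen and store at −80 °C.

4. When you need one, thaw it quickly in your hand, put it on ice and spin it again. Avoid refreezing leftovers, since repeated cycles encourage aggregation.

If you can, keep a little on ice overnight and compare its GTPase activity with that of a thawed aliquot. That confirms it survives freezing and gives you a baseline for later experiments.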